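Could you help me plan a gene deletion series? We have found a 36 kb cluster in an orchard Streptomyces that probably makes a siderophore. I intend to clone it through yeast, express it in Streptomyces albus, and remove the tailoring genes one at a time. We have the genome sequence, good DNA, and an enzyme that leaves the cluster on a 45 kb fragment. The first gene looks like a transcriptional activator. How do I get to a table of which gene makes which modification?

Every row of that table depends on an intact, expressed parent clone, so put your effort into the capture vector. I would give it 1 kb homology arms surrounding the whole pADH1-URA3 counter-selection cassette.

The usual 50 bp hooks between promoter and URA3 may leave you without any clone. You cannot lengthen them much, because that gap accepts only about 130 bp, and abandoning URA3 lets reclosed vector dominate. With external arms, reclosure still restores URA3 and kills the cell on 5-fluoroorotic acid (5-FOA), whereas capture removes the cassette.

1. Include the full upstream regions of both outermost genes. Clipping your activator's promoter could silence the parent and make every deletion uninformative.
2. Amplify roughly 1 kb at each boundary, staying inside your 45 kb fragment.
3. Use overlap PCR to replace any stuffer between promoter and URA3 with a short PmeI linker. Make sure PmeI cuts neither arm nor the backbone.
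4. Overlap-assemble left arm, promoter, linker, URA3 and right arm into a shuttle backbone stripped of any previous cassette. Keep the arms ordered and oriented as in the chromosome.
5. Cut with PmeI and give ura3 yeast spheroplasts 0.1–0.2 µg vector plus 2–4 µg digested genomic DNA. Plate with selection for the backbone marker and 1 mg/ml 5-FOA.
6. However few colonies appear, check both ends and the centre by PCR, then digest the rescued plasmids. Should empties predominate, test whether uncut vector makes yeast sensitive to 5-FOA.

The evidence for this design is too slight to promise a success rate, so verify the clone before ordering deletion reagents. Then transfer it into S. albus and look for the product by LC-MS against an empty-vector control. Once the parent produces, make in-frame deletions, compare their metabolite profiles, and complement each before assigning a function.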